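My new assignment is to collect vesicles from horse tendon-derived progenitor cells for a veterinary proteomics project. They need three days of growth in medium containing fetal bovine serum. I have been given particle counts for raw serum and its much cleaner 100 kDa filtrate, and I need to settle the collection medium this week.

That filtrate will have lost most of its protein, including growth factors, so even at 10% my cells might survive yet divide slowly. Polyethylene glycol (PEG) should clear particles similarly and spare roughly four times more protein. I will bring serum to 10% w/v PEG 6000, refrigerate overnight at 4°C, spin for 30 minutes at 1,500 × g, and use the sterile-filtered supernatant at 5%. This is unproven for horse cells, and effects on vesicle cargo are unknown. I will first compare three-day cell counts against dilution-matched untreated serum.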